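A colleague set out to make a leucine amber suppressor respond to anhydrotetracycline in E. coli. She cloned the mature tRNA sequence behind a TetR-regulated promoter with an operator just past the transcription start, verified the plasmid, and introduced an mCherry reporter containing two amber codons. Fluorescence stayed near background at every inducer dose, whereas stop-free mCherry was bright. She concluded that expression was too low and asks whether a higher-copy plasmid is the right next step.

The transcript's structure deserves attention before its abundance. Her tRNA is made with operator RNA attached to its 5′ end. It is natural to assume that RNase P will remove this as it would an ordinary leader, but a transcribed operator can eliminate suppressor activity. That would explain darkness at every dose, and more plasmid would supply more of the same precursor.

I recommend rebuilding the cassette so that the RNA cuts itself.

First, she should leave the operators in place, since moving them risks losing repression. Second, she should add a hammerhead ribozyme after the transcribed operator, because a hammerhead can cleave despite an upstream extension. Third, she should fuse the mature tRNA to it so that the cut falls immediately before nucleotide one, with the ribozyme's 5′ arm designed to pair with the first several tRNA bases. This junction matters most, as any spacer or cloning scar after the cut would stay on the tRNA. Fourth, she should follow the tRNA with a processable 3′ trailer and a terminator.

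She should then read mCherry per optical density in four strains, both induced and uninduced.

- The existing construct provides the baseline.
- The active ribozyme construct shows whether inducible suppression is restored.
- A catalytically dead version shows whether restoration needs cleavage.
- A constitutive suppressor shows whether the two-amber reporter can work, which stop-free mCherry cannot establish.

If only the active ribozyme makes the reporter respond to inducer, the 5′ extension was very likely the obstacle. If even the constitutive suppressor gives no signal, she should examine the reporter first.

This diagnosis is provisional, since support for it is limited to a single promoter and tRNA pairing, and the reason host processing falls short is unknown. Inserting a native tRNA leader remains an untested idea and should not be her only redesign.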